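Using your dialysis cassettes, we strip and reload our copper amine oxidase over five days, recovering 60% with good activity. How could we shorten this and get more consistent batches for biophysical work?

I'd keep your stripping chemistry, since it preserves activity, and replace the long buffer exchanges with desalting columns. Two days is a reasonable target, but pilot it on a tenth of a batch.

1. Start at a fixed concentration, around 5 to 10 mg/mL. Sample during stripping, desalt, and check copper to find the shortest effective treatment.
2. Spin out any precipitate and desalt into Chelex-treated buffer, such as 50 mM HEPES at pH 7. A second pass limits chelator carryover.
3. Slowly add 1 to 2 equivalents of copper sulfate per subunit, then follow activity to a plateau, allowing overnight if needed. Large excesses encourage precipitation.
4. Finish with size exclusion to remove free copper and aggregates, saving the buffer for blanks.
5. Compare batches by specific activity, copper per subunit by ICP-MS, and phenylhydrazine titration of the TPQ cofactor, since copper alone doesn't guarantee active enzyme. If your enzyme has free cysteines, added copper may oxidize them without affecting these readings, so also compare free thiols with an unstripped sample.

Cassettes remain better for large volumes or enzyme that dislikes abrupt changes. Use at least 200 volumes of stirred buffer, changing it twice at two-hour intervals before leaving it overnight.

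Measure protein at each step to locate the missing 40%, and rinse cassettes after emptying them. If you only need full copper occupancy, try adding copper without stripping, although this won't readily displace bound zinc.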